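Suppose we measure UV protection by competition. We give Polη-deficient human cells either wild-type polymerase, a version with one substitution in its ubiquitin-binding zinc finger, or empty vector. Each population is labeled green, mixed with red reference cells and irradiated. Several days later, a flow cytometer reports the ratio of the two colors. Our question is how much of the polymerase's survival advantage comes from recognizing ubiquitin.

A damaged finger can cost the cell more than an absent one, so these mixtures may exaggerate ubiquitin's importance. The substituted protein can accumulate poorly on chromatin even when total expression looks normal. Add Polη 1–511, which lacks the finger, and supply a nuclear localization signal. Compare it with full-length protein mutated in PIP2, the PCNA contact it also loses. That difference is your estimate, though other missing sites make it approximate. Then blot chromatin fractions. If the point mutant is depleted and competes worse than the truncation, you cannot blame that additional loss on ubiquitin binding, which both lack.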